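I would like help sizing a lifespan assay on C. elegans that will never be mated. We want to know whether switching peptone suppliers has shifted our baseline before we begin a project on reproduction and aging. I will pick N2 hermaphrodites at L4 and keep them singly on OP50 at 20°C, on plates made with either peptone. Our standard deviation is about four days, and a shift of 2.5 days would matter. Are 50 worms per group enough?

Calculate the deaths you need first: 16 × (4/2.5)² is about 41 per group, for 80% power at two-sided 5% significance. Allow for the ordinary loss of roughly a tenth, and 41/0.9 gives 46 starters. Your 50 are enough.

A much larger allowance is needed with spermless females, such as fog-2 mutants. Over half of those can rupture at the vulva if left unmated, and about half suffer internal hatching after even a brief mating, so one would plan on keeping only 40–45%. Your worms are N2 hermaphrodites, which make their own sperm and will receive none from males. Neither condition applies, and there is no reason to double the cohort.

Run the assay as usual. Assign larvae to the two media at random, transfer adults away from their progeny, and censor the occasional hatched or dried-out animal on the day it is lost. Then compare the survival curves. Loss rates are not consistent across laboratories, so check in your earlier N2 records that about nine in ten reach a natural death.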